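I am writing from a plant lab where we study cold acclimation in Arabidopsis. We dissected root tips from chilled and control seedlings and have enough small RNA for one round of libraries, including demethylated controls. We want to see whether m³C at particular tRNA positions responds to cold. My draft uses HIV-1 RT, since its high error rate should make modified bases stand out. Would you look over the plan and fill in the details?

The most useful change is to replace HIV-1 RT with ProtoScript II. An enzyme's error rate on ordinary bases does not tell you whether it will get past m³C. ProtoScript II, though an M-MuLV derivative, combines good bypass with frequent miscopying there. HIV-1 RT tends to stop more, which costs informative molecules from your scarce root tips.

That preference rests on limited evidence and could shift with sequence context or magnesium optimization. Rehearse on synthetic m³C RNA first, including both enzymes if you wish, and use the calculation in step 5.

1. Put the synthetic RNA into each plant sample before attaching the 3′ adapter.
2. After ligation, reserve a third for untreated replicates. Give the rest two hours with AlkB D135S at 25 °C.
3. Make cDNA with ProtoScript II, its standard buffer, 1 mM dNTPs and 10 mM DTT. Allow one hour at 42 °C and another 16 hours at 35 °C. The first hour is enough for an oligo, and whether tRNA needs the longer incubation is unsettled.
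4. Ligate adapter two onto the cDNA, which captures prematurely ended products.
5. Label spike-in reads as stopped before the base, stopped immediately after it, or extended beyond it. Divide extended reads carrying a mismatch by all reads reaching the site, counting both kinds of stop. Omitting stops would flatter an enzyme that stalls.
6. Measure the non-C fraction at each cytidine, where T should be the main substitution. Obtain AlkB sensitivity from 1 − (treated fraction / untreated fraction).
7. Provisionally accept positions with at least 20 reads, 20% mismatches and 50% sensitivity. Tune these thresholds against unmodified cytidines and your replicates.

Inspect position 32 in serine and threonine tRNAs before comparing temperatures. Reproducible shifts indicate relative changes in methylation, but converting them to percentages of modified molecules takes calibration. Treat unexpected plant sites as candidates until another technique supports them.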